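A hasty reader of a gel would count every product of the right length as a reverse transcriptase's jump to the intended second template. But the enzyme can also jump to another copy of its first template, making similarly sized products. Only their sequences reveal the overcount.

Length also misleads in cells infected with the virus LCMV. Fragments probably derived from viral messenger RNA overlap the size range of antiviral small RNAs, and get counted with them unless an extra first nucleotide is noticed. Both measurements pool different molecules that happen to agree in one respect.

**Exercise**

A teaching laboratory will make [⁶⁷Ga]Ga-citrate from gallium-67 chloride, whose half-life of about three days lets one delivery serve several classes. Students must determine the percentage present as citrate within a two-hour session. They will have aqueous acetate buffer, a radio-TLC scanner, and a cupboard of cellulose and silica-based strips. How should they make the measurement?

**Solution**

A strip sorts by mobility alone, so starting material that keeps pace with product will raise the apparent yield. Here Rf corresponds to length, and unreacted gallium to the unwanted sequences. With gallium-68 on Whatman paper in aqueous acetate, free metal can divide between Rf 0.2 and 0.95, the latter beneath the citrate peak. Isotopes share their chemistry, so suspect inflated purity here too. However, the stock solutions differ, and even gallium-68 reports are mixed, so this needs testing.

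Start with iTLC-SG silica strips and a buffer containing 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL. Run chloride stock and product separately. The stock should stay near Rf 0.1, with nothing near the product at 0.9. If so, divide scans at Rf 0.5 and report the upper region's share of background-corrected counts. Check for colloid on a second iTLC-SG strip in acid-citrate-dextrose, where it alone should remain at the origin.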